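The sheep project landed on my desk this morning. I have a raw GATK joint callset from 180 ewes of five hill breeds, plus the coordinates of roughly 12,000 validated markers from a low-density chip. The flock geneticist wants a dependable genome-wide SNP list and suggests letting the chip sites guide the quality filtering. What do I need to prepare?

Chip validation tells me nothing about how our reads behave there. If badly called markers count as truth, VariantRecalibrator will learn their faults, and a 99.9% tranche will reach down to keep them, bringing many false SNPs along.

I'll therefore look up each marker in our own VCF and remove it if QD < 2, FS > 60, MQ < 40 or SOR > 3. Only the remainder will serve as training and truth when I recalibrate the unfiltered calls. Since the benefit isn't well established, I'll compare breed clustering with and without this cleanup.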